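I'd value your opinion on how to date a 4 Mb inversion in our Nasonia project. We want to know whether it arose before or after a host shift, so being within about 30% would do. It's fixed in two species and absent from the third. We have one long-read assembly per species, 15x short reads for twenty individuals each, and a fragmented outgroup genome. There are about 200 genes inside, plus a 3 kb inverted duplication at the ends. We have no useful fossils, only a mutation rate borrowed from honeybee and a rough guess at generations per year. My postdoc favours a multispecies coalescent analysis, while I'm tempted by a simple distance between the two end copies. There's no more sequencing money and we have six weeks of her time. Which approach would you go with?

I'd go with your postdoc's approach, kept small. Run BPP on 100 to 200 short noncoding loci inside the inversion, favouring the ends, and a collinear set separately. Assuming the carriers are sisters and the inversion is derived, their split and the split from the third species bracket its origin, barring introgression or old polymorphism.

Give your distance a day as a cross-check. At 1% divergence, 3 kb provides only 30 differences, or roughly ±35% at 95% confidence, and gene conversion can erase them. If the third species has both copies, they predate the inversion. Even if it has one, the inversion could have split an earlier tandem pair, so treat the date as a rough maximum unless the copies look like a by-product of the break, with shared spacer and gene fragments.

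Neither method delivers 30% in years with a borrowed rate and guessed generation time. Place the host shift on the same tree so those cancel, and do that first: if both events share a branch, their order may be unresolvable.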